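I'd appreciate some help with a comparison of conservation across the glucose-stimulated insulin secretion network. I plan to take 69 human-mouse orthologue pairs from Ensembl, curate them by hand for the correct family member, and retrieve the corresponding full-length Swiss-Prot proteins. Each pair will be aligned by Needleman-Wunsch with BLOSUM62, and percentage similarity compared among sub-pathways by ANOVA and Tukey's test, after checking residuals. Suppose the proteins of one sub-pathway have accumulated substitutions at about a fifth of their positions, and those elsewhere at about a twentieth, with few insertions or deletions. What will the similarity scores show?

For a typical protein of roughly 500 residues, you are comparing about 100 substituted positions with about 25, or 80% identity with 95%.

Could alignment errors create the lower scores? Global alignment becomes unreliable at around 20–30% identity, or when lengths and domain structures differ substantially. Your curated, full-length pairs have few gaps and are far from that range. Errors would have to affect dozens of residues per protein across a sub-pathway, whereas you might misplace a few beside a gap. A mismatched isoform could lower an individual score, but would be obvious from the lengths and gaps.

Percentage similarity will also compress the difference, because conservative replacements with positive BLOSUM62 scores still count as similar. If roughly half qualify, the two groups lose about 50 and 12 positions respectively, which preserves a substantial gap. Repeated substitutions at the same site hide little at this divergence.

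Finally, the conserved proteins will crowd towards 100%, making their variance smaller. Your residual check should reveal this, and Welch's ANOVA with Games-Howell comparisons would handle it. With a rough between-protein spread of three or four points and ten proteins per group, the standard error of a difference is about 1.5 points, against an expected gap of seven or eight.

The faster-changing sub-pathway should therefore score roughly 88–92% similarity, with the others near 97–98%. Unless it contains very few proteins, ANOVA and Tukey's test should separate it clearly from the rest, and the lower scores will reflect real sequence divergence.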